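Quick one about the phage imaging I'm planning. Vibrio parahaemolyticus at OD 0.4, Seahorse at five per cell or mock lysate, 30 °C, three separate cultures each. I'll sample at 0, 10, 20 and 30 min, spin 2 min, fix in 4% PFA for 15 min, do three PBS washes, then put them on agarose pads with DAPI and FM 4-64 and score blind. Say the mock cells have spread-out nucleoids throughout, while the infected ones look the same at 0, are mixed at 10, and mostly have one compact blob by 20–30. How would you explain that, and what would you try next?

The timing fits a change that develops during infection. At five phage per cell, about 99% of cells would be hit if adsorption were complete, and staggered adsorption would readily produce a mixed population at 10 minutes. The spin adds a couple of minutes to each nominal time without altering the order.

One concern is that spinning, fixing and washing could reshape the DNA, particularly in cells whose envelopes have been weakened by infection. To explain the result, however, handling would have to collapse most late-infected nucleoids while sparing both the mock cells and the infected cells at time zero. Fixation can alter fine structure, but the washes follow crosslinking, and such a large, selective, progressive change is unlikely to be a preparation artefact. Snapshots do not trace individual cells, but a shift involving most of the population is good evidence of a transition.

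The more substantial limit is that DAPI stains both host and phage DNA. The blob could be a compacted host chromosome, or phage DNA accumulating as the host chromosome is degraded. Host compaction is what happens when translation stops, because the coupling of transcription, translation and membrane insertion normally helps keep the nucleoid spread out. A blob alone does not establish a protein-shelled phage nucleus.

The best reading is that Seahorse really does reorganise cellular DNA within about 10–20 minutes, with host nucleoid compaction following disrupted host translation as a reasonable first hypothesis. The next experiment would compare infected cells with uninfected cells given chloramphenicol, tetracycline, rifampicin or ciprofloxacin, measuring DNA area, intensity and ring-like shape. Pulse labelling of new protein would test for translational shutoff, while host- and phage-specific FISH would identify the DNA in the blob. A one-step growth curve would place the change relative to lysis, and live time-lapse imaging would show how it unfolds in single cells.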